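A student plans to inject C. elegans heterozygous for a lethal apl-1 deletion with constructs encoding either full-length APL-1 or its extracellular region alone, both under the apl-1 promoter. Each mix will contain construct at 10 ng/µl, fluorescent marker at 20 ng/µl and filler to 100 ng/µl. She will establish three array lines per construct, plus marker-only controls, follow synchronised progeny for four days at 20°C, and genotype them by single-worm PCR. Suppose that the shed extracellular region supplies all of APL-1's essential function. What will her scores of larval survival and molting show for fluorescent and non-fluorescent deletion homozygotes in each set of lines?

I start with the deletion homozygotes, about a quarter of a heterozygote's self-progeny, which die around the first molt unless an array supplies the missing function. If the shed region is sufficient, either construct should supply it, provided the shorter one keeps its signal peptide.

If she wrongly concluded that nothing rescued, despite good controls, I would look first at genotyping. A transgene containing the primer sites could give a wild-type band, making rescued homozygotes look heterozygous, and marker-only lines would never reveal this. That requires primers unable to distinguish the array from the chromosome, which nothing here indicates. Anchoring the wild-type reaction outside the cloned sequence avoids it, and rescued animals would also give themselves away by producing only fluorescent survivors.

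I also wonder about mosaicism, since a fluorescent worm can lack the array in important cells. To erase rescue, that would have to affect nearly every animal in three independent lines. With a secreted product that can reach neighbouring cells, I expect it only to make rescue incomplete.

So I expect many fluorescent homozygotes carrying either construct to molt successfully and reach late larval stages or adulthood within four days, with broadly similar rescue and some variation between lines. Their non-fluorescent homozygous siblings will arrest and die around the L1 to L2 molt, apart from rare mosaics whose marker is missed. In marker-only lines, homozygotes will die at that stage whether fluorescent or not, so she should collect arrested larvae for PCR before they decay.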